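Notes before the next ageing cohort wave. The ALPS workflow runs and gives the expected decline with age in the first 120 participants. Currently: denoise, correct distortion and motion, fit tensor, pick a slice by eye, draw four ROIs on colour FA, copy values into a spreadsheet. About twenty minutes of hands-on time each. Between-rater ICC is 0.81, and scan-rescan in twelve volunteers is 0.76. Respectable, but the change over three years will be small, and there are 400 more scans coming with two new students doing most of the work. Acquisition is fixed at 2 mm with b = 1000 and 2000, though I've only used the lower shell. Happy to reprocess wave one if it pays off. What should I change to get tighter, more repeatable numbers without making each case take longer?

Your best gain should come from replacing hand placement with automatic ROIs on reoriented tensors, removing rater variation and reducing head position effects.

- Build a midpoint template per person, register it to a cohort template, and reorient the tensors with vecreg or DTI-TK.
- Define four 5 mm spheres once and average hemispheres, trying slightly larger regions if they stay within the tracts.
- Try scripting the spheres to avoid midpoint voxels where the eigenvalue ratio λ2/λ3 exceeds about 1.8, since left-right crossing fibres inflate ALPS without changing the colour. This empirical cutoff may remove real signal, so report both versions.
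- Use both shells for denoising and eddy, with outlier replacement, but keep b = 1000 for the tensor, since b = 2000 shifts the values.
- Have the students standardise head positioning and review overlays, with values exported by script.

Test this on the twelve rescan pairs first, comparing within-person SD as well as ICC. If it improves, freeze the pipeline and reprocess wave one. Registration failures get blinded manual placement.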